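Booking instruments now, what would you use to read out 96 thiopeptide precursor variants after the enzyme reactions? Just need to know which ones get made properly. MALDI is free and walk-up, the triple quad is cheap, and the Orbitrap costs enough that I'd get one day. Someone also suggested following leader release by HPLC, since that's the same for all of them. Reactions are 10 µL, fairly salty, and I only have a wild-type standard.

I'd book the Orbitrap day and run all 96 by LC-MS. The column deals with the salt, and accurate mass with fragmentation lets you identify products without individual standards. At eight minutes per injection, the plate plus controls takes about 15 hours, so check that your day includes an overnight queue.

Quench with 30 µL methanol, spin hard for ten minutes and inject 2 µL of supernatant onto a short C18. Run roughly 10 to 95% acetonitrile with 0.1% formic acid, diverting the first minute to waste, and collect full scans at 60,000 resolution with data-dependent MS/MS. Include a no-macrocyclase control, plus wild type and a blank every dozen samples. Test the gradient and recovery beforehand on the triple quad.

Prepare a mass list covering each product, its linear intermediates, and forms with missing or extra modifications. Score variants as clean, mixed or undetected, since ionization differences make yield comparisons rough.

If you only get eight hours, or expect many more plates, screen by MALDI first. Desalt with C18 tips, spot with CHCA and use positive reflector mode, watching for sodium and potassium adducts. Then spend the Orbitrap time on important hits and doubtful negatives. The triple quad is better later for quantifying a few chosen products, because each needs its own transitions.

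I wouldn't rely on leader release. It reports cyclization, but incorrectly modified cores can cyclize and release the same leader. It does make a useful cross-check in your LC-MS data, where plenty of leader without product suggests an unexpected mass or poor recovery.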